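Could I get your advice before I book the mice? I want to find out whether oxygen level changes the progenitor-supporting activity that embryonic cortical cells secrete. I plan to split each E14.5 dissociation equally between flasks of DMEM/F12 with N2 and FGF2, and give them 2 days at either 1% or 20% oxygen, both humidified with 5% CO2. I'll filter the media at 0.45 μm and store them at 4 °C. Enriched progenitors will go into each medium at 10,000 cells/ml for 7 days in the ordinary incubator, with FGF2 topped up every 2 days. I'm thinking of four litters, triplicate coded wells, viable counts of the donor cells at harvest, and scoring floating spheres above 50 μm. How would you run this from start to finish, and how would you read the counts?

Oxygen could conceivably alter the medium itself, but two days of different oxidation would have to change sphere formation appreciably. That is unlikely in N2 medium with replenished FGF2, and dissolved oxygen re-equilibrates within hours, so all recipients experience the same atmosphere.

Donor metabolism matters more, since hypoxic cells consume more glucose and release more lactate. DMEM/F12 contains about 17 mM glucose, however, so moderate densities should leave plenty. Unequal donor survival will show in the harvest counts.

The design is sound. Seed equal volumes at roughly 200,000 cells/ml, with cell-free flasks alongside at both oxygen levels. At 48 hours, count viable donors, check glucose and pH, spin, filter through low-binding membranes and store both media for the same few days. Plate one progenitor suspension into the paired media and controls in non-adhesive wells, add equal FGF2, disturb minimally and score on day 7. Average the triplicates and calculate one 1%-to-20% ratio per litter. A consistent ratio above one, with similar cell-free controls and exceeding any donor-number difference, indicates that low oxygen increases released sphere-supporting activity. A ratio below one indicates the reverse, and one near unity means no detectable change.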